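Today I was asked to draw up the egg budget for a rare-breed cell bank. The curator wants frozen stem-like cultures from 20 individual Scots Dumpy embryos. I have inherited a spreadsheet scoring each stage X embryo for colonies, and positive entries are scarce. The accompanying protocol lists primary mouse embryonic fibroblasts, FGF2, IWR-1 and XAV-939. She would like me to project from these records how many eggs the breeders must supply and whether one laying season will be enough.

My formula is simple: embryos needed equals 20 divided by derivation efficiency, where efficiency is the fraction of seeded embryos giving stem-like colonies. But I shouldn't take that fraction from this spreadsheet. In this medium, chicken cells largely differentiate on primary fibroblasts, and having both inhibitors doesn't save them. On the STO fibroblast line, I can hope for three quarters or more to succeed instead of around a tenth. That means budgeting nearer 27 embryos than 200, before allowing for infertility and freezing losses.

I can't promise that rate. The evidence is narrow, and the reason for STO's advantage is unknown. I need to test the feeder batch and inhibitor doses on ordinary eggs, then measure efficiency on a small first delivery from the breeders.

I'll expand STO in DMEM plus 10% fetal bovine serum, give it two hours in 10 µg/mL mitomycin C, wash it and freeze plenty of aliquots. These go into 24-well plates coated with 0.1% gelatin the day before dissection. Each area pellucida, gently dispersed by pipette, gets one well with both inhibitors and 4 ng/mL FGF2. More FGF2 would hurt passaging, and PD0325901 or CHIR-99021 would cost me colonies. I'll replace medium daily, then on day two or three use five to seven minutes of Accutase and replate on new STO in 12-well plates.

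I'll count flat colonies with big nuclei and conspicuous nucleoli, backed by SSEA-1 staining, embryoid bodies forming three germ layers, and POUV, SOX2 and NANOG measured against fresh blastoderm.

Since the cultures fade within several passages, I'll freeze early and thaw test vials. My final egg request will be 20 divided by the product of the usable-embryo fraction, the new efficiency and the fraction of cultures recovering. The laying rate then gives the timetable. I must also tell the curator that none of this shows the cells could rebuild a flock.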